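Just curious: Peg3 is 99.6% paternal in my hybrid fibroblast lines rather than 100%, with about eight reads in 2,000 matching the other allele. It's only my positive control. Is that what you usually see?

Yes, that's entirely normal, and 99.6% paternal is a very clean result for Peg3. Sequencing assays almost never give exactly 100%. Eight reads in 2,000 is about what you can get from sequencing and PCR errors, a little index hopping between samples, or a trace of real transcription from the silenced maternal copy. Meaningful loss of imprinting would give a much larger maternal share.

Your positive control is working, so carry on. It also gives you a handy rough guide to background: I wouldn't read anything into a minor allele of around 0.5% at your other genes either.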